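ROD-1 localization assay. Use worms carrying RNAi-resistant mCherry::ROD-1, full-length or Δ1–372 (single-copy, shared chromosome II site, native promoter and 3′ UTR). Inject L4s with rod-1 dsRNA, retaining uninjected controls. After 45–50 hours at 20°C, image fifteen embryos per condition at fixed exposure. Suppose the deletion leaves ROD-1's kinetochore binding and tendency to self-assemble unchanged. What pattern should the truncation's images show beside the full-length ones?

I start with what full-length ROD-1 should do. C. elegans chromosomes are holocentric, so after nuclear envelope breakdown I expect mCherry along their poleward faces, resolving into two bands as they congress and fading as attachments mature and anaphase proceeds. The remaining protein should be mostly diffuse. If the deletion changes neither kinetochore binding nor self-assembly, I have no reason to put the truncation anywhere else.

Could unequal abundance still make the images differ? Assembly depends on concentration, and removing 372 residues could alter stability. But both transgenes are single copies at the same site, with the same native promoter and 3′ UTR, so synthesis should be similar. To form filaments through concentration alone, the truncation would probably need to accumulate severalfold, unless full-length already sat just below its assembly threshold. Nothing here suggests either, and a large deletion is more likely to lower stability than raise it. I might see a modest brightness difference at fixed exposure, but I would not expect a new pattern. Whole-embryo fluorescence in these images would reveal a large mismatch.

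I also consider endogenous ROD-1, which competes for partners and kinetochore sites in uninjected worms. Depleting it for 45–50 hours could brighten the tagged kinetochore signal. With binding unchanged, though, that should affect both RNAi-resistant constructs alike, so I would compare them within each treatment.

I therefore expect the truncation to look essentially like full-length, with the same transient kinetochore bands, the same timing, a diffuse background and no truncation-specific filaments. That should hold in both injected and uninjected animals, with kinetochores possibly brighter for both constructs after depletion. Reproducible filaments with the truncation alone, at comparable overall fluorescence, would argue against the supposition that its assembly is unchanged.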